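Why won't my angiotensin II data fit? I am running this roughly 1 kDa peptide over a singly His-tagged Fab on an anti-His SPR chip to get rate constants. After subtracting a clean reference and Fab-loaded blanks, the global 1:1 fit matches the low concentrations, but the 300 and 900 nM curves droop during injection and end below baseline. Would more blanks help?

Fit the phases separately. Cut association before the droop, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs against molar concentration. Fit dissociation to R = A × exp(−kd × t) + offset, allowing negative offsets. Then KD = kd/ka.

Binding can apparently dislodge singly tagged Fab, which no peptide-free blank can correct. Losing 1% cancels about half your maximum signal, and forcing decay to zero should inflate kd. This workaround lacks independent validation, so vary the windows and switch to biotin capture if estimates move.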